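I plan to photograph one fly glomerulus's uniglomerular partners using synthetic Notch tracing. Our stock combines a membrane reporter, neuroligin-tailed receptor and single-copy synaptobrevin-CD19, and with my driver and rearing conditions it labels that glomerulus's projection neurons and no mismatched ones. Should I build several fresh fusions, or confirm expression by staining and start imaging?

Stain and start imaging. Approving a tracer from a stain can mislead when location is the only evidence of selective action. Neurexin fusions, for instance, can concentrate at active zones yet label other glomeruli's neurons, probably through nonsynaptic contacts. Reports are mixed, so any untested combination needs checking against known non-partners.

Yours already has that evidence, with the same driver, dose and conditions. Your stain only has to show that the ligand is expressed, which staining does well. New fusions would add nothing to these photographs. Keep the stock and rearing as they are, confirm CD19 in the donor axons, and image the labelled neurons.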